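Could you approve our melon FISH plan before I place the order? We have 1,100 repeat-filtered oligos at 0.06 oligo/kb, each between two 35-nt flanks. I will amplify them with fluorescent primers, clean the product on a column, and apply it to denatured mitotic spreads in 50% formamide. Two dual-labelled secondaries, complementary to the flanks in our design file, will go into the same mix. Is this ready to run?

Most people would ask about background from repeats, but your filtering has already addressed that. What catches my eye is that you are designing against a written sequence, when the tube will also contain its unwritten partner. Copying that makes both strands gives every binding site a complementary counterpart, and whatever recognizes the original will pass the counterpart by.

In your case, the strand in the file will collect both secondaries and carry up to five dyes. The opposite strand will bind the chromosome too, but with only its primer's dye. That averages three out of a possible five, a theoretical loss of 40%, and the thinly covered stretches may look like gaps in the paint.

Please double the order to four secondaries, comprising both flank sequences and both reverse complements. Make them 33-mers, omitting the 2 nt beside the genomic segment to leave room for the dye, and label both ends with your primers' fluorophore. It may seem perverse to mix oligos that can anneal to each other, but on cucumber chromosomes any such pairing does not cancel the gain. I would expect the same in melon, though you need to confirm it.

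Premix the four at 10 µM and use about 1 µL, with 1 µL of probe, in a total of 18–20 µL. Denature the whole mix and hybridize overnight at 37°C. In your first run, include slides with no secondaries and with your original pair, and photograph everything at one exposure. The full set should be brightest, particularly where oligos are scarce.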